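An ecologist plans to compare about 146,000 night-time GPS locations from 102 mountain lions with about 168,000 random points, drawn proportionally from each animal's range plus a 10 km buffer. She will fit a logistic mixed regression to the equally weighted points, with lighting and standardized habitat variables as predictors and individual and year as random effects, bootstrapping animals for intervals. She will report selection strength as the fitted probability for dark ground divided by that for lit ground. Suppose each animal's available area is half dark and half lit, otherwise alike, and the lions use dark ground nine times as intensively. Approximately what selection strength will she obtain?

Put the counts side by side. With ninefold use, the lion locations split into about 131,400 dark and 14,600 lit, while the random points split into 84,000 of each. The fitted probability is the share of points that are lion locations, so it is 131,400/215,400, or 0.61, on dark ground and 14,600/98,600, or 0.15, on lit ground.

You might worry that having so few random points per used point biases the coefficient. That can matter with continuous predictors, but with two otherwise identical habitat classes the model reproduces these proportions exactly. The odds are 1.56 and 0.174, and their ratio is 9, so the coefficient is fine.

The trouble comes from dividing probabilities, which saturate as they approach one. Their ratio approximates the odds ratio only when both are small, and 0.61 is far from small. It also depends on how many random points she happened to draw, and bootstrapping won't correct that.

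She will obtain about 4.1, less than half the true value of 9. She should instead exponentiate the dark-versus-lit coefficient, which will be about 2.2, and bootstrap that quantity to report ninefold selection.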